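Dear colleague,

Can a blocker work and still seem to do little? Across airway cell layers, S0859 lowers electrical current by blocking bicarbonate uptake. But it first provokes a short rise, probably through calcium-activated chloride channels, so the early trace understates the inhibition.

Likewise, ecologists add BES to lake water to silence methanogens, then see how much methane production disappears. In oxygenated water it can also boost production, possibly through photosynthetic bacteria, so an unchanged rate cannot acquit the methanogens. Each measurement is the net of everything the blocker does. That brings me to your proposal.

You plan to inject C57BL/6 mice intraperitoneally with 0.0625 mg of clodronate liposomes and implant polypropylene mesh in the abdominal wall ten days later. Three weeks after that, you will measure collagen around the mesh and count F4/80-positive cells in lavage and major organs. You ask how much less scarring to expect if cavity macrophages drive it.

Yours is also a single subtraction, into which every affected population will enter. Besides your target, the liposomes reach Kupffer cells, by way of lymph and blood. If disturbing those reduces scarring, you will overestimate the cavity's role. If it increases scarring, you could see nothing, like the ecologists. We don't know which, if either, applies, so I can't offer a number.

I can predict the cells. Resident cavity macrophages will vanish without overt neutrophilia, most Kupffer cells will be gone within a day, and the omentum will probably lose some macrophages. Your final liver counts may look untouched, because the replacements express F4/80, although they initially lack TIM4.

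Please add harvests at 24 hours and implantation, with TIM4 staining. Recruits gradually acquire that marker, so use fate mapping for your endpoint. Then give one depleted group 100,000–200,000 congenic cavity macrophages on day eight. If their absence explains a change, returning them should reverse it.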